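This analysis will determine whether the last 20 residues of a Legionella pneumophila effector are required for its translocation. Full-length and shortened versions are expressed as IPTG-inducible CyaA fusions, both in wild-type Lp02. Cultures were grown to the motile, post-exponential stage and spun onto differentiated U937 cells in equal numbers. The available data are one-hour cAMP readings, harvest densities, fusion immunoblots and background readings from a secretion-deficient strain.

A cAMP difference reflects a property of the cargo only if the bacteria being compared have equally functional secretion systems. That condition fails when a ΔicmS strain enters stationary phase, because it degrades the coupling protein DotL and exports even adaptor-independent effectors poorly. Such comparisons call for early induction and a late exponential harvest.

Here, both fusions are in wild-type Lp02. IcmS is present on each side, so that loss of DotL does not apply. The conventional motile cultures are appropriate, and we will analyze the existing readings as follows.

1. We will confirm similar harvest densities and comparable amounts of intact fusion, since an unstable truncation could resemble an export defect.
2. Within each independent experiment, we will average technical wells and calculate (shortened cAMP − background) / (full-length cAMP − background).
3. We will report each ratio, together with the mean and its confidence interval.

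A ratio well below one, with comparable expression, will indicate that the deleted residues are needed for efficient translocation. No DotL time course or earlier harvest is required.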